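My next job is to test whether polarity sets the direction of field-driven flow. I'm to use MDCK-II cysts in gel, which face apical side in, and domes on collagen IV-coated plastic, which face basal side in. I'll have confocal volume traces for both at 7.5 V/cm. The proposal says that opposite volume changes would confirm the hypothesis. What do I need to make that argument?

I need dome shrinkage to mean outward transport, and I can't assume that. A leaking or collapsing dome shrinks too. These domes deflate as the sheet heads for the cathode, yet inflate where LY294002 stalls it, so the sign I would be relying on changes with the conditions.

The cysts can stay drug-free. For the domes, I'll take off any silicone stencils, preincubate in 25 µM LY294002 for 60 minutes at 37 °C, and perfuse that dose throughout. I'll stay away from 50 µM, which sends migration backward. Treated and untreated dishes will each get field and no-field runs.

My images must include the neighboring monolayer, so I can choose nearly stationary regions before calculating any volumes. Only swelling beyond the drug-only dishes counts toward a field effect.

Would that swelling refute the polarity idea? No, because the drug might be changing transport itself as well as stopping movement. I'll present it as a volume response under PI3K inhibition, and remove the proposal's claim that opposite signs confirm the hypothesis.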